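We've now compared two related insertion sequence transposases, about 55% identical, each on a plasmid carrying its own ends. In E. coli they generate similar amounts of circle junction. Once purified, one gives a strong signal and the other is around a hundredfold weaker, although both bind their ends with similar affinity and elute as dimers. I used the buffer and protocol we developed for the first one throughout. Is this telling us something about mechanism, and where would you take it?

Possibly, but my first bet is that the second enzyme dislikes conditions optimized for the first. Similar binding and dimerization don't establish that it is catalytically competent, and junction levels in cells can plateau and hide a difference in rate.

I would first check that both junction assays amplify equally well using cloned standards, then compare supercoiled donor with donor cut once in the backbone before adding protein. Supercoiling helps some transposases pair their ends but can suppress junction formation in vitro, even by an enzyme that prefers a supercoiled target for integration. Your two need not share a preference, so test both. Linearize the supercoiled samples after stopping to avoid PCR bias.

Next, run a small screen on the better donor, with the first enzyme as the control. Try 50 to 300 mM potassium glutamate against chloride, pH 6.5 to 8.5, 2 to 20 mM magnesium, 1 to 5 mM manganese, and 25, 30 and 37 °C. Titrate protein widely, since excess transposase can inhibit, and take time courses. Also test a fresh preparation with the tag removed or moved, because a tag can impair catalysis while sparing binding.

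If the gap persists, look for something the cell supplies. Add HU, IHF or a little cell extract. Rescue by extract would give you an activity to fractionate. If nothing helps, try coupled transcription and translation with the donor present, as some transposases work best when newly made.

It becomes a mechanistic result when you can name the step or requirement that differs. If linearizing helps, add relaxed circular donor to separate loss of supercoiling from free DNA ends. Assay end pairing, cleavage and joining separately, using a prenicked substrate to bypass cleavage, and save domain swaps until you know which step is slow.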